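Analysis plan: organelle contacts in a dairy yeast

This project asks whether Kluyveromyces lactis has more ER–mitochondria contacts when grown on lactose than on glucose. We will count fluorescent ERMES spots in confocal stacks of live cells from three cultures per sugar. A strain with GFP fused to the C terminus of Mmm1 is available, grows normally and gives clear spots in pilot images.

Counts will come from a new strain carrying endogenous Mdm34-GFP and a mitochondrial matrix marker, scoring spots that touch mitochondria in individual slices. In Saccharomyces cerevisiae, C-terminally tagged Mmm1 also clusters away from mitochondria, without its partners, in about a quarter of cells, despite healthy growth. Whether K. lactis does this is uncertain, and a sugar-dependent frequency could mimic a change in contacts. Before using the existing strain, we will therefore add the marker, verify every spot, and report the fractions of excluded spots and affected cells for each sugar.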